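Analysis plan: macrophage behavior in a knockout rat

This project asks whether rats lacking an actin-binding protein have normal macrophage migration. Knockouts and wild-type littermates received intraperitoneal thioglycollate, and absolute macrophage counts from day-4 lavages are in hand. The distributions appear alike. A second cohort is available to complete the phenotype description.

The existing counts cannot establish normal migration, because reduced entry might be offset by reduced departure. We will therefore randomize each genotype to LPS or vehicle on day 4 and lavage after four hours. Since this procedure comes from mice, a pilot must first identify a dose that clearly lowers wild-type rat counts.

The primary estimate will be the genotype-by-treatment interaction on log counts. Transwell migration of LPS-unexposed macrophages will be measured in every case. We will report normal migration only if both assays' confidence intervals lie inside preset equivalence margins.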